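Dear student,

An inactive twin of a drug is meant to reveal how much cell death is nonspecific. Yet in some leukaemia lines, the twin of the inhibitor IPA-3 kills more than the inhibitor does. Nobody knows why, and the comparison exaggerates the background.

Likewise, solvents used to deliver anti-infective drugs to mice can curb bacteria and inflammation unaided. With less illness left to treat, the drug seems weaker. In both cases the control does what the treatment should do.

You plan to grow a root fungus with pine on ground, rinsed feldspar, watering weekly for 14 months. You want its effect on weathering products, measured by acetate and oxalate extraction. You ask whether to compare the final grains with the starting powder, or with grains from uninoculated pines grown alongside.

Your powder may be another active control. As the twin kills and the solvent treats, grinding probably makes material extractable, and watering removes that contribution. Subtracting it could hide the fungus's work entirely.

Fresh crushed rock, especially basalt, can release more to both reagents than rock weathered for 20 months, even after wet sieving and rinsing. For pure feldspar, treat this as a suspicion, and check whether uninoculated grains fall below the starting yield. Choose your second option, with replicated pots leached equally, and report a relative fungal effect. Give initial and final yields as extractable pools, without labelling their difference secondary phases.

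With best wishes,
Your mentor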